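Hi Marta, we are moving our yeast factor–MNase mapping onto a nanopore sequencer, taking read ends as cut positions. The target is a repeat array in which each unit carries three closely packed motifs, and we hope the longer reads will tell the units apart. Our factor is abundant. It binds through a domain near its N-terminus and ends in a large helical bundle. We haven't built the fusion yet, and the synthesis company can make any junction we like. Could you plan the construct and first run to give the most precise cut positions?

The sequencer helps you place reads, but the fusion decides where cuts occur. The choice that matters most is which end you tag.

1. Order the established linker of about 33 residues, with its triple FLAG and cloning residues intact, joined to mature MNase (residues 83–231). A minimal junction sounds more precise, but your helical bundle may hold the C-terminus away from DNA, and a short tether there could give no cleavage. On a long flexible tail, shortening would gain little anyway.

2. Inspect a structural model for what separates each terminus from the binding domain. I would build both N-terminal and C-terminal fusions, since changing ends can change which flanks are cut. Treat 33 residues as a working default. It rests on few factors, and poor reach is only a likely explanation for failures, so include a short version only beside its long counterpart.

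3. Before making derivative strains, add calcium to permeabilised cells and run the DNA on a gel. Expect a calcium-dependent smear by about 2.5 minutes, when a free nuclear MNase control is barely digested. Normal growth and a full-length protein cannot replace this check.

4. Collect samples from 10 to 60 seconds and select the best signal over background at known sites, probably at 30–40 seconds. Digesting for minutes adds background and weak-motif sites.

5. Prepare the fusion and control libraries identically, without shearing. At each base, calculate end count × genome size ÷ mapped fragments, then subtract the same quantity for free MNase.

6. For each fusion, average the signal around strong, isolated motifs outside the array, all oriented alike. One site may produce cuts on one flank, on both, or also within a bipartite motif.

7. Interpret the array using that single-site profile, and check your assignments by mutating motifs individually in a test copy of the repeat.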